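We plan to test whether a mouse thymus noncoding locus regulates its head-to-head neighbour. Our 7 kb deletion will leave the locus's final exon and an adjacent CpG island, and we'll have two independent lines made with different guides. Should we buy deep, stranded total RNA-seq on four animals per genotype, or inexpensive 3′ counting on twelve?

Off-target editing is the familiar fear, but your independent guides cover that.

I'd think about what else occupies the piece you're removing. When two functions overlap physically, losing both exaggerates the one you meant to test. A polymerase loop can look indispensable merely because its deletion includes one DNA-contacting residue at the edge.

Your equivalent could be the stop site of an antisense RNA starting at that island. If the RNA ran on to the neighbour's end, 3′ counting would score it as neighbour expression, suggesting repression that may not exist.

Buy the stranded sequencing. Deleted DNA can contain terminators for both strands, and unannotated promoters left behind can then transcribe into even a head-to-head gene. Plot each strand through both flanking genes in wild-type and mutant thymus, magnifying weak intergenic signal. Confirm any mutant-only bridge by strand-specific RT-PCR, and if it holds, leave normal regulation undecided.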